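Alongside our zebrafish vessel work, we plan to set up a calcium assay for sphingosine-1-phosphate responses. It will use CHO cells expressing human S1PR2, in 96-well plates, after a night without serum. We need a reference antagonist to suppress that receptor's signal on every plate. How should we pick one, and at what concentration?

Lipid from serum could desensitise the receptor, but your overnight starvation deals with that.

Picking from the literature means trusting a profile measured elsewhere, which becomes risky when the species or the route to the receptor changes. In bathed zebrafish embryos, for example, the S1PR2 antagonist JTE013 fails to rescue S1pr2 overexpression even at 50 µM, possibly through receptor divergence or poor uptake. Drugs for fish are therefore chosen by rescue tests.

Your receptor, however, is human, and sits on cultured cells in direct contact with the buffer. Those are the conditions that the published pharmacology describes. Choose JTE013, run an ordinary dilution series from about 1 nM to 1 µM before adding agonist, and use the lowest concentration that gives maximal inhibition.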